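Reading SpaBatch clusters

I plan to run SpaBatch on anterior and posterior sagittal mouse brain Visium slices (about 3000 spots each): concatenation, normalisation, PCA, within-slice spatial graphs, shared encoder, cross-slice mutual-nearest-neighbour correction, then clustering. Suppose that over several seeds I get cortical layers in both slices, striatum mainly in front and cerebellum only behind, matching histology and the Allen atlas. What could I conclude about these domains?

Let's follow a transcript from the mouse to the matrix. It sits in its cell through dissection, is immobilised by freezing or fixation, and stays there during sectioning and staining. When the tissue is permeabilised, it or its probe travels a short distance to a barcoded spot. Does it still report where it lived? The minutes before preservation can alter stress transcripts, and some sideways diffusion occurs during capture. But spots are 55 µm wide and 100 µm apart, and regional identity rests on many abundant, stable expression differences. Inventing a striatum or cerebellum would take displacement over roughly millimetres. We should expect only some blurring at borders and in thin layers.

Next, our transcript's spot meets the other slice in the computation. Here slice and anatomy are confounded, so mutual-nearest-neighbour correction could pair unlike regions and remove real differences as batch effects. If that dominated, we would see cerebellar spots sharing labels with anterior tissue, or striatum merged with an unrelated posterior region. Too little correction would instead tend to split the shared cortex by slice. We have cortical layers in both and region-specific structures where they belong, so neither failure looks substantial at this scale.

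Finally, spatial graphs encourage neighbouring spots to agree, and could make smooth patches from weak data. Smoothing alone would not put those patches in the right laminar order with boundaries matching histology and the Allen atlas, which provide evidence from outside the clustering.

We can conclude that these domains are real, transcriptionally distinct anatomical regions, and that SpaBatch has integrated the shared cortex while preserving anterior and posterior differences in these slices. We can label them as cortical layers, striatum and cerebellum, understanding each as a mixture of cell types with borders accurate to roughly a spot or two.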